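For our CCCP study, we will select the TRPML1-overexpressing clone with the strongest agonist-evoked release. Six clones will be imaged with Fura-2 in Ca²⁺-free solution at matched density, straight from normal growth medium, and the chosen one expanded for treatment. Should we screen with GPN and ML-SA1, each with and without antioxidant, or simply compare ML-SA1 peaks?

Reviewer's comment. Crowding could skew a comparison of clones, but you have matched their density.

Reading release through a stress-sensitive channel does invite caution, since prior activation can empty part of a store while boosting its triggered output. After CCCP, overexpressed TRPML1 gives a taller ML-SA1 peak alongside a weaker GPN response, probably through sustained opening by oxidants.

For that to distort a screen, the stress must come before the recording. Your cells are imaged straight from growth medium, and meet CCCP only after selection. The larger design would control for an exposure they haven't had. Take the second option: give every clone the same submaximal ML-SA1 dose, subtract baselines, and keep the strongest responder.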